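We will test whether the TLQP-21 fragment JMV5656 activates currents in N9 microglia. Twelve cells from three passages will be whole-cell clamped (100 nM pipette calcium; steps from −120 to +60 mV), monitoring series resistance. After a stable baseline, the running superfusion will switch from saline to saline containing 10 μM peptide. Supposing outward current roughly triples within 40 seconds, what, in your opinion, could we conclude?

The peptide first travels from reservoir to cell, and some may stick to tubing or be cleaved by surface peptidases. At 10 μM with continuous replenishment, such losses should be modest, and they would weaken a response without creating one.

At the membrane, current could also rise through mechanical disturbance, dialysis or seal failure. However, flow is already running before the switch, and the baseline is stable. Drift would have to triple the current just after peptide arrival in cell after cell, which is unlikely. Seal failure would be recognisable as a roughly linear leak reversing near 0 mV.

The current then passes through the pipette, where some command voltage is lost across the series resistance. As a rough example, 1 nA through 10 MΩ costs 10 mV. With stable resistance, this would tend to understate the increase.

The reasonable conclusion is that 10 μM JMV5656 rapidly activates or enhances an outward current in N9 microglia under these conditions. Calcium-activated potassium channels are plausible carriers, since 100 nM pipette calcium leaves room for activation, but neither channel nor receptor is identified. Reversal potentials, selective blockers and stronger calcium chelation would address the mechanism. The 40 seconds includes solution exchange, so it does not measure activation kinetics.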